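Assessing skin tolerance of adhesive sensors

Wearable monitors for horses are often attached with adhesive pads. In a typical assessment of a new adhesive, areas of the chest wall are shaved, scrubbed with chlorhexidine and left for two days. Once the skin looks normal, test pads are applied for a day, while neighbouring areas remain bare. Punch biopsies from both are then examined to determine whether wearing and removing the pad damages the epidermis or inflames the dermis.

The customary analysis treats the bare area as healthy skin, but that area may already be injured. Horse skin can carry microscopic ulcers about three days after shaving and scrubbing while appearing normal. An observer may therefore blame the adhesive for existing ulcers, or overlook real stripping of the epidermis because the control is damaged too.

First, and most importantly, reduce the injury. Consider clipping gently before applying the pads, and delay any shaving needed for sectioning until just before biopsy. Inflammation then has little time to develop.

Second, handle test and control areas alike, including local anaesthesia. Sample pad sites, prepared bare skin and untouched skin. If the pad releases an active ingredient, include horses wearing only blank pads, since a systemic response could alter control sites.

Third, if early shaving and scrubbing have already occurred, describe the background. Expect focal ulcers and mixed perivascular dermatitis dominated by lymphocytes, with macrophages around vessels and under ulcers. Neutrophils vary and may spread through the deep dermis.

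Fourth, grade the epidermis, papillary dermis and reticular dermis separately on coded slides. Because routine grades can miss dermal differences, stain for calprotectin and count positive myeloid cells in five random fields per dermal layer. Leave out epidermis and hair sheaths, which also stain. For each horse and layer, subtract the mean for prepared bare skin from the mean for the pad site.

Finally, ascribe ulcers to the adhesive only where they exceed those in prepared bare skin. Equal ulceration points to preparation and leaves the adhesive's epidermal safety an open question.

The evidence behind this advice is limited. The separate roles of razor and scrub, the frequency of ulcers and the healing time are unknown, and delayed shaving has not been validated. Check your protocol with pilot biopsies, and do not presume the same injury in other species or after clipping alone.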